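Dear student,

Seeing a killifish's heat tolerance fall only modestly between warm and cold tanks, you might call it an inflexible fish. But fish tested warm first keep some extra tolerance through weeks of cold, possibly from slow acclimation or lasting hardening. The gap narrows because the baseline is raised.

Yeast can mislead us too. A fixed dose of the respiratory poison azide slows their internal particles less if they have just been washed without sugar. Milder acidification is probably involved, though the protection is unexplained. In each case, a reading depends on an episode that is already over.

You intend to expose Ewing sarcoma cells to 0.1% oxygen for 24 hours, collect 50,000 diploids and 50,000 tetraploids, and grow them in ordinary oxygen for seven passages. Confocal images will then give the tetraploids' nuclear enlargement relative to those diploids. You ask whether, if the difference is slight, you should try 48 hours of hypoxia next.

Your baseline also has an episode behind it, and restoring normal conditions needn't end its influence. Read hypoxia for the warm tank or the wash, and your diploids for the raised cold measurement. The fish merely retain something, though, while these cells develop it. In one Ewing line, exposed diploids leave the sorter with normal nuclei and approach the tetraploids' size over six to ten passages, perhaps through faulty cytokinesis. A strong effect could thus look like too weak a dose.

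Keep the 24 hours and change the reference, because selecting diploids doesn't make them unexposed. Sort a never-hypoxic culture alongside, and normalise to its diploids, which should stay unchanged, at matching passages. Image all four fractions immediately, midway and at passage seven, then check their DNA content before interpreting the final sizes.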